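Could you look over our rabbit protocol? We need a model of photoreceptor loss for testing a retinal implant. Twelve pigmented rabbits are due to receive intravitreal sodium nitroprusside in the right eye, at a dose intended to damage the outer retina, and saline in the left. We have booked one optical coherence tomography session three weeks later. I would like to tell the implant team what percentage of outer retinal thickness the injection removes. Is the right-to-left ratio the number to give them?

That ratio works only if the left eye stays healthy. In ground squirrels, damaging doses of nitroprusside can injure the opposite, vehicle-injected eye too. If your rabbits respond similarly, the ratio will understate the loss, and equal damage would look like none. The squirrel evidence is limited and may not carry over, so build in a check.

1. Randomly assign some rabbits to saline in both eyes, matching age and injection volume. These are your controls.
2. Add a scanning session before any injections. Rescan the same locations in both eyes afterward, including days 14 and 21, since early distortion can obscure thinning.
3. For every eye, calculate loss as 1 − later thickness/baseline thickness.
4. Average the two eyes of each control rabbit. Subtract the control group's mean loss from the mean loss in nitroprusside eyes, and give the implant team that figure as a percentage.
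5. Compare the treated rabbits' left eyes with the controls in the same way. Have a masked grader count eyes with lesions, because an average can hide patchy injury.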